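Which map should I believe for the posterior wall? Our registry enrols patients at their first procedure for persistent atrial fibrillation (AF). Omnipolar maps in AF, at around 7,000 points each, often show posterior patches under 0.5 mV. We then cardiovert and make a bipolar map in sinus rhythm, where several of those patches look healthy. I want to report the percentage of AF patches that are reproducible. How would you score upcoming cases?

Add a bipolar map paced at 250 ms. Cardioversion slows the atrium as well as organising it, and some myocardium shows low voltage only near AF rates. A slow map cannot distinguish that tissue from artefact. As a rough guide, expect nine in ten patches missing at slow paced rates to come back.

Before ablation, pace the proximal coronary sinus at 600 ms, then at 250 ms, using identical equipment and settings and your usual point density. Accept only 1:1 atrial capture, pause if blood pressure falls, and analyse separately anyone who needs a slower interval.

Match points within 3 mm along the surface. A patch below 0.5 mV at 600 ms is fixed. One that is low only at 250 ms is functional, and one normal on both is unconfirmed. Give all three counts, plus 100 × (fixed + functional) / patches tested at both rates. Your earlier vanished patches remain indeterminate.

The evidence is narrow, so check that your AF voltages agree better with the fast map than the slow one. Reappearance alone is no reason to ablate.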